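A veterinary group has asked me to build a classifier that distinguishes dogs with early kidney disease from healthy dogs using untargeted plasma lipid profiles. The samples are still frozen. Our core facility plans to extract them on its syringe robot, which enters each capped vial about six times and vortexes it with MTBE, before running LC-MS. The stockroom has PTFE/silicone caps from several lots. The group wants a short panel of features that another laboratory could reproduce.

Before thinking about models, I need the feature table to reflect the dogs. Six needle entries are likely to crack the lining of those stock caps, after which vortexing lets MTBE extract their silicone. I could delete the polysiloxane features afterward, but any suppression of real lipids would remain, and it might differ between cap lots. Another laboratory would not reproduce that pattern.

I will ask the core to use solid PTFE discs with nothing behind them, which ought to cut this background to around one percent or less. I will request a style 5 conical side-port needle at the same time, as blunt needles can leave disc cores in syringes and samples. Losing the reseal is manageable with labeled standards added up front, a tray near 4°C and prompt processing.

That reduction is not guaranteed on our robot. I want blanks given all six entries and the full mixing program, screened for the 74.019 Da ladder, plus weights of pierced vials to check evaporation. Then I will randomize extraction order, train the classifier and test it on held-out dogs.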